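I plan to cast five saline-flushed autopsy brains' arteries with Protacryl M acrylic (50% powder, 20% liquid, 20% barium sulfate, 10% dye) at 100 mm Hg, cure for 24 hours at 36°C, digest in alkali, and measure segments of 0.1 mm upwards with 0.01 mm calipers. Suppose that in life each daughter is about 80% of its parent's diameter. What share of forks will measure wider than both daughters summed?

Calipers measure the hardened resin, so the question is whether casting can reverse the living geometry. Two daughters at 80% sum to 1.6 times the parent. For the parent to exceed that sum, the daughters must lose more than 37.5% of their diameter relative to it.

Curing shrinkage is roughly a few percent in diameter and affects all three limbs, so it largely cancels. Loss of vascular tone also acts similarly on adjoining segments. Caliper error is too small: a 0.125 mm parent with 0.1 mm daughters leaves a margin of 0.075 mm, several times the resolution.

Incomplete filling is the plausible source of a false signal. This mixture is rich in solids and thickens as the powder swells, so it may stall well before reaching 0.1 mm branches. That would mainly leave missing twigs or tapered stubs. Where resin fills well beyond a fork, the three limbs experience similar pressure and keep their proportions.

The expected share is therefore essentially zero among completely filled forks, with occasional exceptions at the finest tips. Measure close to each junction and exclude stubs and broken branches. A substantial share would point to filling defects or damage, given the assumed anatomy.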